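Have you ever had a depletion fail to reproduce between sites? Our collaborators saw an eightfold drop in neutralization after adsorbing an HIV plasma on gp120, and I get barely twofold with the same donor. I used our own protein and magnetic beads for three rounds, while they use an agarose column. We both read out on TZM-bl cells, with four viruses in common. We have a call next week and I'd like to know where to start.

Start with the gp120 itself, since different strains or preparations can remove quite different antibodies from the same plasma. I'd take the call in this order:

1. Confirm that you used the same bleed, then compare raw ID50s on the four shared viruses. Calculate drops against each site's mock adsorption, because column dilution can inflate theirs and a titer near the assay floor can cap yours.
2. Compare strain, producer cells and coupling chemistry. Test your coupled beads with VRC01, a V3 glycan antibody such as PGT128, and something the donor's response is known to resemble. If binding is poor, use fresh monomer or couple through a tag.
3. Compare micrograms of coupled gp120 per microliter of plasma. Columns often have much more capacity than three rounds of beads. If your depleted plasma still binds your gp120 by ELISA, use more beads or less plasma. If it only binds theirs, the protein is the likely explanation.
4. Exchange depleted and mock samples and assay them on one plate with the same virus stocks, which separates adsorption from readout.

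If that doesn't settle it, run both proteins on both supports with one plasma aliquot, including normal plasma spiked with VRC01 as a control. Ask them to ship some protein now, and to test their column eluate, since recovering neutralization there supports specific capture.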